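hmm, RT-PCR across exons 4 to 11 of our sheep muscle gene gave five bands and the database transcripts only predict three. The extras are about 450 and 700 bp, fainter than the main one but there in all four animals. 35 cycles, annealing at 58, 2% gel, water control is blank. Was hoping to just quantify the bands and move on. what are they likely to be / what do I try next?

My best bet is real splice variants missing from the database, since sheep annotation is incomplete and eight exons leave plenty of room for skipping. Check whether dropping any exons gives 450 or 700 bp. Next likeliest are heteroduplexes between known products, which are common at 35 cycles and would also appear in every animal. Mispriming comes third.

The quickest check is to dilute the product tenfold into fresh PCR mix, run three more cycles and compare it with the original on a gel. Heteroduplexes should fade while true products persist. Alongside, run a 58 to 64 °C gradient, which usually weakens misprimed bands, and a no-RT control for genomic products.

Cut out the surviving extras and Sanger sequence them with both primers, cloning first if the traces are mixed. Clean joins at splice sites support new isoforms, which you can confirm with a junction-spanning primer. Unrelated sequence means redesigning the primers. If the bands won't separate, send the whole reaction for Nanopore amplicon sequencing.

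Then quantify at around 25 to 28 cycles, checking that amplification is still exponential. Divide each band's intensity by its length and report it as a fraction of all confirmed isoforms in that lane. Shorter products amplify better, so these fractions are best used for comparing samples.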